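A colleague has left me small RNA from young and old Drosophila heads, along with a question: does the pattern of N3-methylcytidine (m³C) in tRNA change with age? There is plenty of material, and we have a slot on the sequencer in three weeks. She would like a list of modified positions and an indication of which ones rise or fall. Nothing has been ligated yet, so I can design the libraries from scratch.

I will be detecting m³C as copying errors, which makes the reverse transcriptase my biggest decision. I could reach for HIV-1 RT because it is error-prone, or RT-1306 because it was evolved for m¹A, but neither credential concerns m³C. I am choosing ProtoScript II. Despite its M-MuLV ancestry, it gets past this base with fewer stops than HIV-1 RT and somewhat more miscalls than either alternative. The evidence covers little sequence variety, and better buffers might favor the HIV enzymes, so I want an internal check.

First I will spike in synthetic m³C RNA and ligate the 3′ adapter. About two-thirds of each sample will get AlkB D135S demethylase for two hours at 25 °C, and the rest will become untreated replicates.

Next comes ProtoScript II in the manufacturer's buffer with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and then 16 hours at 35 °C. Whether the overnight portion helps is uncertain. I will attach the second adapter to the cDNA to keep incomplete copies.

I will sort spike-in reads into those ending before the site, those ending just after copying it, and those continuing. My score for any condition is mutated read-through reads divided by everything that reached the site, stops included.

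For each fly cytidine, the mutation rate is non-C calls over coverage, and most changes should be to T. AlkB sensitivity is 1 − (treated rate / untreated rate). I will begin with minimums of 20 reads, 20% mutation and 50% sensitivity, then tune them against unmodified cytidines and replicate agreement.

Position 32 of serine and threonine tRNAs is my sanity check. Residual spike-in signal after AlkB could be m³U formed during deprotection. I will report age differences as relative, since absolute occupancy needs calibration, and label unfamiliar sites as candidates pending independent confirmation.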